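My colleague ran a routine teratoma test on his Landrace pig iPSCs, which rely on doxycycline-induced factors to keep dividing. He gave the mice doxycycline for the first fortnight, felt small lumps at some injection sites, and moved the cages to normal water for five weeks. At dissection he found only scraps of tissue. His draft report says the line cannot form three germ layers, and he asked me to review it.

Repeat the test, and leave the doxycycline on until each tumor is close to 10 mm across, provided humane limits allow. That may take around seven weeks. A palpable lump can still be dependent on the transgenes, and shrinkage can start within days of removing the drug. His grafts had little tissue to spare and five weeks in which to lose it, so the negative is inconclusive.

He should dose at 2 mg/mL in drinking water from injection and use six or more mice per group, since tumors may form in only half. Undosed controls should run for the full duration.

Once a tumor is large enough, he should stop dosing and harvest a week later. Daily measurements are essential: a halved diameter or a reading of 5 mm means collecting that day, without hoping for regrowth. Histology should be paired with βIII-tubulin, smooth muscle actin and SOX17 staining in cells verified as porcine.

The schedule is not well validated, and some lines fail even with induction. If he wants more mature tissue, he should first chart regression in extra animals.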